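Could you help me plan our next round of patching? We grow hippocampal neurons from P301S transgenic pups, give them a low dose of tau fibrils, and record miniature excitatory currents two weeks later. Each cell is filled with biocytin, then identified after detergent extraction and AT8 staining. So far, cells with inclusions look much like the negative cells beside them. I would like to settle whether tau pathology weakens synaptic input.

Your two groups could look alike because both are affected. Seeding can produce widespread AT8 staining that extraction washes away. Support for this is limited and findings vary between labs, so start with a staining pilot.

Fix seeded and unseeded P301S coverslips in detergent-free 4% paraformaldehyde, permeabilise afterwards, and stain for AT8 and MAP2.

If AT8 distinguishes them, process patched cells likewise. Start thresholds at the unseeded 95th to 99th percentiles for somatic intensity, neuritic intensity and puncta density. Blind to the currents, separate cells with inclusions, cells with only diffuse or punctate signal above baseline, and cells within baseline throughout. Confirm aggregates on extracted sister coverslips.

If AT8 is high in both conditions, just score inclusions blind with MC1, pFTAA or extraction.

Either way, patch seeded and unseeded cultures of both P301S and wild-type neurons. Compare classes within coverslips at several thresholds. Above all, check whether negative neighbours match unseeded P301S cells. Weaker input in those neighbours could reflect missed pathology or network effects, and would make them unsuitable as unaffected controls.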